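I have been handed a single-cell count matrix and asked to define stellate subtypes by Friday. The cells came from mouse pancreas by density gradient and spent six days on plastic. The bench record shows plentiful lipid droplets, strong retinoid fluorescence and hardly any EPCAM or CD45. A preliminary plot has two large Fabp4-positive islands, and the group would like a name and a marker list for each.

Before naming subtypes, I need to know that both islands are stellate. Mesothelium from the pancreatic surface can follow stellate cells through the gradient and make up something like a third of a culture with this bench record. Fabp4, Pdpn and Pdgfra won't help me, since both populations express them. I could end up presenting mesothelium as a new subtype.

So I'll first plot Msln and Upk1b against Dpt and Ly6a. Any cluster positive for Msln and Upk1b and negative for Dpt gets labelled mesothelial and removed. Krt19 in that cluster wouldn't make it ductal. Then I'll recluster the remaining fibroblasts and derive the marker lists from those.

The one-third figure rests on little evidence, so I'll calculate our own fraction. I'll also request a day-six SCA1/GPM6A co-stain, scored over all nuclei. If GPM6A-positive mesothelium is appreciable, follow-up experiments should use sorted retinoid-positive, F4/80-negative, SCA1-positive cells, with CD31 and CD45 excluded. We'll then confirm that Msln and Upk1b fall while Dpt stays.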